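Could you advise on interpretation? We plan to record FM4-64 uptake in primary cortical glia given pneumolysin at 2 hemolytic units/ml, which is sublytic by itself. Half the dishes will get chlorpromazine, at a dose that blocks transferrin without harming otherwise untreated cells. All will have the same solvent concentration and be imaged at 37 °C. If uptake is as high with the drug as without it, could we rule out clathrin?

A solvent artefact would be many people's first thought, but yours is matched throughout. I'd look instead at the assumption that two harmless treatments make a harmless mixture. A blocker can change how badly a stimulus injures cells, and if injury feeds the readout, a real block can go unseen.

Your drug enters the very membrane in which your toxin forms pores. In glia, it suppresses uptake when pneumolysin is low, but at higher doses it worsens cytotoxicity and the suppression disappears. Leaking dye or uptake during repair may be responsible, though neither is established. The error runs toward ruling out clathrin, and a transferrin test without toxin cannot reveal it.

You could therefore say only that chlorpromazine did not lower uptake under those conditions. Before going further, measure permeabilization with both agents present, alongside vehicle and each alone, as the share of cells taking up propidium iodide during the recording. Repeat at lower toxin doses, say 1 and 0.5 units/ml, since the boundary has to be found in your own cultures. A case for independence needs several validated, unrelated perturbations to fail, and each failure counts only where uptake is stimulated, permeabilization is under about 5%, and the treatment adds no injury.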